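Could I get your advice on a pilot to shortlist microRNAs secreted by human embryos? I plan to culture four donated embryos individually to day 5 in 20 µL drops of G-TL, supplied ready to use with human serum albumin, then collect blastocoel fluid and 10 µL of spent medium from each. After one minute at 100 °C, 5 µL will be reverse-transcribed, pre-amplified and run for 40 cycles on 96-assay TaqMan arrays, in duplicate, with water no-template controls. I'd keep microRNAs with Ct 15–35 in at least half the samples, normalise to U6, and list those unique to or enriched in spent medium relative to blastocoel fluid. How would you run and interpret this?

I'd start with what is in the drop before the embryo goes in. The albumin in G-TL comes from human plasma, and protein-associated microRNAs can survive its purification. Would traces matter? One embryo releases very little RNA into 20 µL, and pre-amplification plus 40 cycles can detect a handful of copies, so the background could easily equal or exceed your signal.

It also won't cancel in your comparison. Spent medium carries all of that background, while blastocoel fluid is a few nanolitres sealed behind trophectoderm. A microRNA supplied with the albumin would appear in all four drops, pass your filter and look unique to spent medium, while the water controls stayed clean.

U6 won't correct this, since it is a nuclear RNA with no dependable level in either fluid. A synthetic spike-in added before heating would at least track processing losses.

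So add at least four embryo-free drops from the same lot, incubated in the same dishes and processed identically. Compare equal volumes of spent and blank medium, normalised to the spike-in, and treat blastocoel fluid as a separate descriptive list, because absence from so tiny a sample means little. Shortlist only microRNAs that clearly exceed the range of the blanks in, say, three of four embryos, then confirm them with individual assays. Without those blanks, your list could largely describe the bottle of medium.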